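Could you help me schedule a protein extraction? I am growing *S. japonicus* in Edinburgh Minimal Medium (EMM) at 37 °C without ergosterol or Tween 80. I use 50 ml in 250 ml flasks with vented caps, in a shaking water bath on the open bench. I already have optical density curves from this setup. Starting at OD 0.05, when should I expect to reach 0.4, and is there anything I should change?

Keep your setup. EMM is in doubt only for oxygen-free growth, where laboratories report mixed results and you would need your own pilot following an anaerobic preculture. Your vented flasks are shaking in air, so your existing curves are the right guide.

Fit ln(OD) against time over their exponential portion, and divide ln(2) by the slope to get the doubling time. Going from 0.05 to 0.4 takes three doublings, so allow three times that value plus your usual lag. Take a reading shortly beforehand, then harvest.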